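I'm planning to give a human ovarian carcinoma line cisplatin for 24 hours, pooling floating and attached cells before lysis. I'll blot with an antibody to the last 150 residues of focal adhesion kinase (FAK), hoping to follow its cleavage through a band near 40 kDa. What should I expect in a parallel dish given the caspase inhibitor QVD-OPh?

The usual worry is losing the dying cells with the medium, but your pooling covers that.

I'd look instead at recognising a product by its position and a feature its relatives also carry. Anything else that the treatment raises at that position gets counted too. Plant engineers see this when an enzyme meant to boost the drug precursor taxadiene raises a leaf compound with almost identical chromatographic behaviour, and they record a gain that isn't there.

Cisplatin could be your booster. You might overestimate cleavage, then blame the inhibitor when the band stays.

In mouse fibroblasts, DNA damage induces FAK-related non-kinase (FRNK), a 40 kDa protein transcribed from inside the FAK gene, while FAK itself is independently lost. The blot imitates cleavage, with caspases active alongside. Only some lines do this, and real cleavage also occurs, so I can't predict yours. A caspase fragment should disappear with QVD-OPh, whereas FRNK should remain.

Confirm the block with a known substrate such as PARP. Then, before any site mapping, disrupt an upstream FAK exon while sparing the internal transcription unit, verify that full-length FAK is gone, and repeat the cisplatin. If the band still rises, it isn't being cut from FAK.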